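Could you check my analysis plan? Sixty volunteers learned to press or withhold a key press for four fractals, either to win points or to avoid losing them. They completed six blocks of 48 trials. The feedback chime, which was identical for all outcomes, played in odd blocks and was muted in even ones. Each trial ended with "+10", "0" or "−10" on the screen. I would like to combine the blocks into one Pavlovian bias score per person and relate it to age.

Combining the blocks is reasonable. It would be risky if some blocks concealed what each choice had earned. People can then press less, chiefly for loss cues, so measured bias grows and a pooled score blends two different quantities. Your volunteers, however, read their outcome after every trial. The chime told them nothing about success, and muting it left the consequences of their actions fully visible. The standard analysis applies.

1. Apply your planned exclusions, such as removing people who never pressed, before looking at any relationship with age.

2. For each person, calculate percent correct across all six blocks for go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid.

3. Compute bias as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). A positive value means that the person did better when reward called for acting and threatened loss called for holding back.

4. Plot the four accuracies with confidence intervals. Report overall accuracy and go minus nogo accuracy too, so readers can distinguish bias from general skill and from a simple preference for pressing.

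5. Using accuracies per person, condition and block, fit the mixed model accuracy ~ action × valence × centered block number. Code nogo and avoid as +0.5, and go and win as −0.5. Include participant intercepts and the random slopes your data can support. The action × valence coefficient estimates bias at mid-session, and its interaction with block number shows any drift with practice.

6. Regress the individual scores from step 3 on age, and report the slope with its confidence interval. Inspect the scatterplot for curvature and influential points.

7. If many accuracies approach 100%, check the result with a trial-level logistic mixed model containing action × valence × age, because ceilings compress percentage differences.

Mention the alternating chime in your methods, and use the single pooled score as you intended.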